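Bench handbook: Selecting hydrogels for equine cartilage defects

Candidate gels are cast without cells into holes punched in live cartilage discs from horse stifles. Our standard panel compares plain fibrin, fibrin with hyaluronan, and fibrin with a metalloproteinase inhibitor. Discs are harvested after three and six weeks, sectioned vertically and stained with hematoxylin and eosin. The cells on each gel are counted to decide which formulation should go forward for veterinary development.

Score cartilage surface loss alongside every gel count, and rank formulations using both. Eroding cartilage appears to shed cells onto implants, so counts alone could penalize an inhibitor that preserves the matrix.

1. Fix fresh discs from each horse, because punching damage must be distinguished from culture damage.

2. Grade the entire articular surface on masked slides: 0 means smooth, 1 means the lamina splendens (the thin top layer) is missing, 2 means moderate superficial erosion, and 3 means the surface is gone. Matrix stains cannot replace this, since they can remain intense after peeling.

3. Count cells on the gel in that same section, tallying interior cells separately because entry depends on the material.

4. Summarize each disc once, then compare gels overall and at similar erosion and duration. Heavy colonization with heavy erosion points to release, while sparse colonization with an intact surface suggests protection. This unvalidated comparison requires overlapping grades.

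5. Plot counts against grades across several horses before rejecting a gel. The evidence is a bovine association, and other laboratories have had mixed results.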